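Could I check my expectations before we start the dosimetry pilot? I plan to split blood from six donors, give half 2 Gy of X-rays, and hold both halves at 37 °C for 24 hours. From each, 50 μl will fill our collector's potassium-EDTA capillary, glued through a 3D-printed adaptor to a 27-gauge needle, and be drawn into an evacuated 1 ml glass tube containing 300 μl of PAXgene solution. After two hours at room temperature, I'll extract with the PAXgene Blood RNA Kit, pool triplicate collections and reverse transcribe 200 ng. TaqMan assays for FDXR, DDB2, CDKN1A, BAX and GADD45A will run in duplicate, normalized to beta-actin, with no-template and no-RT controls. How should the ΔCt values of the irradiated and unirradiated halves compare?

X-rays break DNA and activate p53 in the white cells, and all five of your genes are p53 targets whose transcripts remain elevated at 24 hours. PAXgene then lyses the cells and stabilizes their RNA, fixing whatever pattern they had on arrival.

Could the trip through the glued capillary and fine needle disturb that? It takes seconds, too little time for a transcriptional response, and any cell that shears lands in a solution meant to lyse it anyway. Contact with cured glue is brief, and the RNA is washed on a column afterwards. Both halves also take the same route, and a modest loss of yield drops out with equal RNA input and normalization, so the collector shouldn't affect the comparison.

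Taking ΔCt as target minus beta-actin, expect lower values in the irradiated half for all five genes. As rough estimates, FDXR should fall by 3 to 5 cycles (8- to 30-fold induction), DDB2 and CDKN1A by 2 to 3, and BAX and GADD45A by 1 to 2. The size will vary among donors, but all six should shift the same way.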